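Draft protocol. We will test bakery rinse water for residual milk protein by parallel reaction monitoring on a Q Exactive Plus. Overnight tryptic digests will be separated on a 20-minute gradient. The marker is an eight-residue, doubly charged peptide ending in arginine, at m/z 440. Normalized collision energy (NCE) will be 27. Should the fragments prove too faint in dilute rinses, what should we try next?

Comments. The draft drives a breaking step at an inherited strength, with nothing milder for comparison. Such steps often yield most at moderate drive, since further force can consume the product. Yeast engineers meet this pattern when nicking DNA on both sides of a gene array to add copies: two strong nicks can add fewer than a strong and a weaker one, possibly because simultaneous breaks obstruct repair.

Here the drive is collision energy and the product is measurable fragments. Faint signal would tempt you to raise the energy, making traces of milk still harder to detect.

On this instrument, peptides like yours usually do best at a direct collision energy of 10–12, whereas NCE 27 converts to about 21. They probably cleave so readily that the surplus destroys useful fragments. Add this fallback.

1. Switch to direct collision energy and inject a standard at 10, the minimum.
2. Increase by 2 per injection until signal clearly falls.
3. Plot individual and summed fragment areas. If they only decline, report the maximum as lying at the instrument limit.
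4. Choose an interference-free fragment in spiked rinse digest, and compare its best setting with NCE 27 in triplicate.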